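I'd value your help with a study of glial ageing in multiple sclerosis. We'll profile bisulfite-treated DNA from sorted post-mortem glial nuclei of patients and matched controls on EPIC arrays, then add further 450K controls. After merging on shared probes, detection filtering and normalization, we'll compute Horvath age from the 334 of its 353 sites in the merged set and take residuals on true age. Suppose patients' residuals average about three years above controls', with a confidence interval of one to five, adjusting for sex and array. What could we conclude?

The detail that stands out is the 19 missing clock sites, a familiar consequence of using Horvath's clock with EPIC arrays. Dropping them can shift estimated ages by a few years, which is about the size of your effect. However, you calculate every sample's age from the same 334 sites, so patients and controls share that shift, and taking residuals removes a common offset or linear age trend. The omission could only distort the comparison appreciably if those few sites carried a strong disease effect of their own. With about 95% of the clock retained, I would not expect it to change the answer.

The added 450K samples are all controls, so a platform difference could otherwise pass for a disease difference. But you have matched controls on EPIC and have adjusted for array, which means the disease estimate rests essentially on patients and controls measured on the same platform. The extra controls mainly help to define the age trend.

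You could therefore conclude that sorted glial nuclei from patients show modest epigenetic age acceleration relative to controls, about three years, with the data compatible with one to five. This is an association in the glial fraction as a whole, and it doesn't establish whether the change precedes or follows the disease. State that you used 334 sites, and report the group difference without treating the individual ages as exactly calibrated.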